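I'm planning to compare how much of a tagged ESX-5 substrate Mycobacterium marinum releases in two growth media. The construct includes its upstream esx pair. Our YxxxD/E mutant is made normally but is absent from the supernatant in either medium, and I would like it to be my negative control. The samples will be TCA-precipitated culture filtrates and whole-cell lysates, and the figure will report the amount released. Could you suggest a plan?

A hasty review would reject your motif mutant and send you off to build an esx pair deletion that you do not need. That concern belongs to Genapol extraction, where an ESX-5 motif mutant in M. marinum can remain extractable from cells even though it no longer reaches the medium. You are measuring release and making no surface extract. Whether retained protein sits on the surface or partway through the envelope, it goes into your cell pellet, and the mutant is negative for exactly the property you will report.

Grow the intact construct and the motif mutant in each medium and harvest them at comparable densities. Pellet the cells, filter the supernatants and precipitate the filtrates with TCA. Lyse the pellets, then load both kinds of sample according to the amount of culture biomass they represent. Probe for the tag, with the usual GroEL blot for lysis.

Compare the intact construct's filtrate signal between the two media, and use the motif mutant you already have as the negative control.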